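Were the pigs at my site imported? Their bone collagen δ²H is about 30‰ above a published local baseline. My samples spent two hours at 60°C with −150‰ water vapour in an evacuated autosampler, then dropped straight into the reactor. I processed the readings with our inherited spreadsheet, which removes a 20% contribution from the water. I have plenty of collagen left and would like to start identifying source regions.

The 20% in your spreadsheet stands out, because your equilibration was online. Those conditions typically exchange about 6% of collagen hydrogen, roughly 5–10%. Figures of 17–25% derive largely from offline procedures, perhaps raised by moisture pickup.

This could explain your whole offset. Ignoring fractionation, collagen truly at +40‰ would read 28.6‰ after 6% exchange with your water. Your spreadsheet would return (28.6 + 30)/0.8, or about 73‰.

Do not simply halve the setting or type in 6%. Experience differs among labs, so check the fraction in each sample. Equilibrate two aliquots as before, using waters about 1000‰ apart, and expect them to differ by around 60‰. Calculate f = aliquot difference/(α × water difference), stating the fractionation factor α. Then recalculate each pig as (δtotal − f × δex)/(1 − f), where δex = α(δwater + 1000) − 1000.

Next, find out how the baseline samples were equilibrated and whether their fraction was measured or assumed. Look for source regions only if the offset survives both checks.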